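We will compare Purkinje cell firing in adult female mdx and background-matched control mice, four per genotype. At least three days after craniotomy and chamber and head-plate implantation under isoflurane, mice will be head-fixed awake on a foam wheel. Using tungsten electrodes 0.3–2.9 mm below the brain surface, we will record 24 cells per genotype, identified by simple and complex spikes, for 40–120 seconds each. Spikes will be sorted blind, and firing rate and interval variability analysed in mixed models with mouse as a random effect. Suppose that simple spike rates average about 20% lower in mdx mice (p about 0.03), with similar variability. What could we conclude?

Purkinje cells generate simple spikes through intrinsic pacemaking, shaped by excitatory and inhibitory input, and their complex spikes confirm their identity. Recording awake, days after isoflurane, avoids acute anaesthetic effects. Cells from one animal are not independent, so the mixed model judges the genotype difference against variation among mice as well as among cells.

Baseline rate also varies with location, at roughly 60 Hz in zebrin-positive regions and 90 Hz in zebrin-negative regions, and our depth range crosses lobules with different proportions of each. Could uneven sampling produce the result? On those rough figures, a 20% deficit would require about three quarters of mdx cells to come from slow regions, against only one quarter of controls. That is a large imbalance, and both groups share the same preparation, depth range and identification criteria, with nothing to steer mdx recordings towards slower regions. Chance differences in electrode placement contribute to the variation among cells and mice that the p value already takes into account. Sampling location is therefore an unlikely explanation and does not change our reading.

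We would conclude that Purkinje cells in awake adult female mdx mice fire simple spikes more slowly than those of matched controls, by about 20% across the sampled cortex. With four mice per genotype and p near 0.03, this is moderate evidence and the size of the reduction is imprecise, so we will report its confidence interval and each mouse's mean. Similar interval variability means that we detected no change in regularity, although a small one could be missed.

The result would support an association between loss of full-length dystrophin and reduced Purkinje cell firing, leaving open whether the cause is weaker intrinsic pacemaking or altered synaptic input.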